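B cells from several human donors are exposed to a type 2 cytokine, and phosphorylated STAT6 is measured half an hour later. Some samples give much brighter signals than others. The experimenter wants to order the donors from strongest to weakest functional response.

Phosphorylation arises through both full-length IL-13Rα1 and a truncated isoform. The truncated form also suppresses later responses, and its abundance varies by donor. A bright early signal can thus come from a weak responder.

It follows that the ranking needs a downstream output. Culture each donor's B cells for a day with and without cytokine, subtract the untreated CD23-positive percentage from the treated one, and order donors by that difference. Treat pSTAT6 as secondary. Evidence is thin, particularly for IL-4, which can bypass this receptor chain, so compare both readouts yourself.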